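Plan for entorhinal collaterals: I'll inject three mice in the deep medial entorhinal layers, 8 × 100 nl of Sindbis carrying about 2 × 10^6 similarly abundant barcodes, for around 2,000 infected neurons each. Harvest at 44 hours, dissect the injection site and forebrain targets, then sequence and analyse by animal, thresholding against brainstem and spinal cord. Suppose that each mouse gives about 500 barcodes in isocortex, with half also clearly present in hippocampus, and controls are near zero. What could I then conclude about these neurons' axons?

A barcode found in two regions means one branching axon, provided that it belongs to one neuron. Could chance sharing produce the overlap? With 2,000 neurons drawing from 2 × 10^6 similarly abundant barcodes, each has roughly a 0.1% chance of matching another. That is about one pair per mouse, and the pair would also need different targets to mislead me. Even several barcodes per cell would leave this far short of the 250 dual-target barcodes. Analysing by animal keeps matches between mice out of the count.

Near-zero brainstem and spinal cord counts argue against general contamination or sequencing background, and the hippocampal signals are clearly above threshold. Weak branches can go undetected, so the true overlap could be somewhat higher.

I could conclude that about half of the sampled isocortex-projecting neurons in deep medial entorhinal cortex, roughly 250 per mouse, also send an axon collateral to the hippocampus. Individual cells therefore project to both regions, and they do so reproducibly across three animals.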